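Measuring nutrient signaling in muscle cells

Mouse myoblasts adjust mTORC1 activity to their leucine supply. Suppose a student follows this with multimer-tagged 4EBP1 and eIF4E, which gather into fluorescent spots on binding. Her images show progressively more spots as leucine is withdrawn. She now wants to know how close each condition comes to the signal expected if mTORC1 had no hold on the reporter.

Most people would first change T37, T46, S65 and T70 to alanine and treat this 4A mutant, in fed cells, as the maximum. However, 4A still gains spots when mTORC1 is inhibited, so partial starvation would look more complete than it is. The same response makes it an invalid counter-screen. Further regulated sites are the likely cause, but they are unmapped, and adding a guess such as S83A is unreliable.

The essential step is to convert all the remaining serines and threonines to alanine as well. Substituting alanines for the RAIP docking motif also yields constitutive spots, although that option is less well studied.

Next, prepare two supporting constructs, checking residue numbers if using mouse 4EBP1. Y54A/L59A disrupts eIF4E binding and reveals nonspecific aggregation. It is a better negative than four aspartates, which respond mildly at high expression. The other construct keeps the four major sites but loses all other serines and threonines. It should behave like wild type, showing that mutation alone does not cause clustering.

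Establish dose and timing with the wild-type reporter, starting from 50 nM Torin1 for 12 hours, and then expose every construct to drug and vehicle. Vary expression with an inducible promoter and compare equally bright cells. In three replicates of about 50 cells, record the percentage with more than ten spots, adjusting that cutoff for background. Roughly 70–90% of inhibited wild-type cells should qualify. A true maximum control scores equally high with or without drug.

Finally, blot endogenous phospho-S6K and phospho-4EBP1, because phosphatases also influence the images. Spots that linger for hours after refeeding need not be artifacts.

These mutant behaviors come from one cytosolic reporter in 293T and U2OS cells, and findings differ among laboratories. The student should therefore measure how far Torin1 moves 4A in her myoblasts.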